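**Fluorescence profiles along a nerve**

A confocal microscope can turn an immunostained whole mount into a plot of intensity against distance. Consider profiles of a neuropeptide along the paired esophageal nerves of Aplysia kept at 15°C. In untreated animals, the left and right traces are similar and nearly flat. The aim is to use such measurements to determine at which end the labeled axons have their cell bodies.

Informative profiles arise when one nerve is tied off in vivo and fixed 72 hours later. Image both nerves with identical settings, subtract background, and divide the tied trace by the control. A sustained ratio below one marks the side disconnected from most cell bodies. Searching for a transport peak after one day can fail, since a peak may never form and the decline remains unreliable even at two days. This timing is only qualitatively established, for a single peptide, so follow flat ratios with a longer wait.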